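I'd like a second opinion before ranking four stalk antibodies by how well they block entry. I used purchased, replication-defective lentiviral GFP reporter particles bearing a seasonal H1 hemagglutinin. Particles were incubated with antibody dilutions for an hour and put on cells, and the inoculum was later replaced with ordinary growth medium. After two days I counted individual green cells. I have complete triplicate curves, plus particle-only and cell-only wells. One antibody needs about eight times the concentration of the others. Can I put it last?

Dismissing that weak result as an effect of the medium change would throw away a valid difference. Removing a stalk antibody causes trouble when replicating influenza must spread to form a multicellular focus. In that setting, antibody in the overlay can supply most of the inhibition, and taking it away can make a good antibody look poor.

Your particles are replication-defective. Green cells trace back to entry from the original inoculum, and they release no infectious progeny. The antibodies were present for the event you wanted to measure, so your preincubation and medium change were appropriate.

Analyze the data in the usual way. Subtract the cell-only background, calculate percent inhibition as 100 × (1 − treated count / particle-only count), and fit each antibody against log concentration. Compare the log EC50s with their confidence intervals. If the eightfold gap clearly exceeds replicate variation, put that antibody last. Describe the ranking as single-cycle entry inhibition for this hemagglutinin. There is no need to repeat it with antibody in the growth medium.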